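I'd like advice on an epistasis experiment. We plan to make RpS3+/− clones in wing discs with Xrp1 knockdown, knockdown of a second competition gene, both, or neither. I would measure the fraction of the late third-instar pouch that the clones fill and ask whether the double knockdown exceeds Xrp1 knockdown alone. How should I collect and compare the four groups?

Sort them by sex first. Minute coverage is lower in males even with Xrp1 knocked down, so a female-heavy double knockdown could fake an additive effect. From one heat shock, take roughly 15 males and 15 females per genotype, both from the same vial, and check the gap. Count dying border cells too, since area can miss protection. If the likeliest explanation is right and male Minute cells lag further behind their neighbours in growth, the gap need involve no extra killing. Begin with all four genotypes compared within each sex, and base your epistasis call there.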